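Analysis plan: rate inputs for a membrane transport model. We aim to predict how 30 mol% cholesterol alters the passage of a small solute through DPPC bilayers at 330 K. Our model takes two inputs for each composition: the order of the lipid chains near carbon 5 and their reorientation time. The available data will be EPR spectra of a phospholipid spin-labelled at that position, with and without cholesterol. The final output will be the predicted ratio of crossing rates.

A spin label's correlation time belongs to the label, and need not change in step with its host's. In simulated fluid DPPC, cholesterol raises the order of both, but approximately doubles the label's effective time while barely moving the host segment's. Feeding in the EPR ratio could therefore build an unsupported slowdown into our crossing rates. The finding depends on one force field and results vary among laboratories, so we will check it here.

We will run independent simulations of both labelled compositions at 330 K. Unit axes will be the normalised cross products of the label's two N–C bonds and the host's two carbon-5 C–H bonds. We will extend runs until C(t) = ⟨P2(u(0)·u(t))⟩ plateaus, then fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Order S and effective time wτ1 + (1 − w)τ2 will be carried forward separately. We will compare predicted with measured spectra, and try testing host C–H dynamics against NMR relaxation.

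The EPR time ratio will enter the transport model only if simulated label and host ratios agree within small errors. Otherwise we will use the host's simulated times and mark the prediction as dependent on the force field.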